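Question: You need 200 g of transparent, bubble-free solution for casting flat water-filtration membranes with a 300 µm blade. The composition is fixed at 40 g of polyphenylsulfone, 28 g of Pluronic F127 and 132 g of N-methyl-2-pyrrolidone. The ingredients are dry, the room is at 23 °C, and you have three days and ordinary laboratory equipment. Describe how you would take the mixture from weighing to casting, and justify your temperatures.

Model answer: A concentrated blend must be both dissolved and made single-phase, and one temperature need not serve both purposes. Heat gets solids into solution quickly, but in some blends it also makes the components less miscible. Prolonged warming then preserves the haze.

This mixture, with 20 wt.% polyphenylsulfone and 14 wt.% additive, is known to be of that kind. Searching for a warm clearing temperature would use up the three days and wrongly suggest that the specification is impossible.

It is two-phase from 20 °C to about 200 °C, so the heated work must come first and be followed by a cold step. Dissolve at 120 °C for about five hours with vigorous stirring, and degas in the closed flask at 60 °C for about twelve. Cool, and gently remix any layers. Chill sealed to about −16 °C, trying overnight and extending the hold if necessary. Let it return to 23 °C without heating, and confirm that it is clear and free of gel. Because demixing resumes slowly, it can now be cast, provided that this is done promptly and with room-temperature glass and blade.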